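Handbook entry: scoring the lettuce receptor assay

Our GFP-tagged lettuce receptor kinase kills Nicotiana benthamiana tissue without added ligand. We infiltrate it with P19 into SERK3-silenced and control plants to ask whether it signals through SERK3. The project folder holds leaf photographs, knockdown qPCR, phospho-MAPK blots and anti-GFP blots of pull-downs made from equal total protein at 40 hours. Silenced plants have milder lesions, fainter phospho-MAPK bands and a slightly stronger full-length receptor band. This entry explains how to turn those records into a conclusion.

Use the ordinary comparison of silenced and control plants for this receptor.

1. **Look at the anti-GFP blots first.** A knockdown becomes ambiguous when it also depletes the receptor, as SERK3 silencing does to overexpressed Arabidopsis SOBIR1, because less receptor could by itself give less response. Our receptor is slightly more abundant after silencing, so that explanation is excluded. There is no need to add dominant-negative SERK3 experiments to resolve it.

2. **Confirm the knockdown from the qPCR.** Normalise SERK3 transcripts to a stable reference gene and compare them with the control plants. Silencing varies between plants, and a leaf is informative only if the target was reduced.

3. **Score the photographs with the labels hidden.** Use one lesion scale, the same time after infiltration and comparable leaf positions. Crop each image to the infiltrated patch, because stunting would otherwise tell the scorer which plants were silenced.

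4. **Quantify MAPK activation.** Subtract the local background from each phospho-MAPK band, divide by the loading signal for that lane, and express the result relative to the control on the same blot. Choose unsaturated exposures, since saturation hides differences.

5. **Compare the groups with the plant as the replicate.** Patches on one plant share its silencing level and are not independent. Account for infiltration date, and use an ordinal analysis for lesion scores because the categories are not evenly spaced.

6. **State the usual conclusion.** If the reductions hold across independent batches, report that SERK3 homologues are needed for full signalling by this receptor. Show the receptor blot beside the response data so that readers can see that the protein was available.

7. **Keep the claim within the assay's reach.** The silencing fragment may affect other SERK genes, and a genetic requirement does not show that one kinase directly phosphorylates the other.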